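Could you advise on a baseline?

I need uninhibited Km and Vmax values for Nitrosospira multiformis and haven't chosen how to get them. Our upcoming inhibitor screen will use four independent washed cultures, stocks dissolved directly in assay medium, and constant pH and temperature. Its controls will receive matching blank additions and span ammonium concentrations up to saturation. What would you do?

With borrowed controls, I first ask what they receive, because a carrier that itself inhibits depresses the baseline and makes inhibitors look weaker. The usual concern is DMSO, which at 0.1% can lower both parameters by around 10% to a third while sparing growth. Labs differ on this, so controls containing it need checking against solvent-free curves.

Your stocks, however, are made in assay medium. The blanks add only more medium, so your controls already are solvent-free curves. Use them directly. Fit each culture separately, report mean Km and Vmax with confidence intervals across the four, and state whether Km refers to total ammonium or free ammonia.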